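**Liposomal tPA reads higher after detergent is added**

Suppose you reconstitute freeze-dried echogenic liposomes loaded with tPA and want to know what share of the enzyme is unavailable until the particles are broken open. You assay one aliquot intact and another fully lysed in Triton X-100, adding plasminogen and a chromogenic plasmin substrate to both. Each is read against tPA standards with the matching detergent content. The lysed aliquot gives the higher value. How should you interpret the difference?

**Explanation.** The difference represents shielded tPA. This comparison can mislead when tPA acts directly on a small peptide substrate, which shielded enzyme can cleave even in intact liposomes. Results in that format differ between labs and need checking with the inhibitor PAI-1. Your signal, however, depends on plasminogen, which cannot reach the shielded pool before lysis, and your standards already account for Triton.

**Action.** Convert each rate to a concentration using its own standard curve. Report 100 × (lysed − intact)/lysed as the shielded percentage.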